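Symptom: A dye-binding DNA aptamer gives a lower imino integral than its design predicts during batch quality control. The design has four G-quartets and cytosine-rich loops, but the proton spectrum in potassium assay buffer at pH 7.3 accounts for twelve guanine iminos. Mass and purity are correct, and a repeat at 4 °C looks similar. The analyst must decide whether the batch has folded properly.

Action: Titrate the already folded aptamer to pH 6.5, 5.8, 5.0 and 4.5, recording at 25 °C without reannealing. At maximum imino intensity, divide one conformer's Hoogsteen area by its average one-proton area. Sixteen supports four quartets in assay buffer, provided the aromatic fingerprint and conformer proportions survive.

Reason: Near neutrality, loop C•C pairs cycling between protonation states can conceal an adjacent quartet's four iminos, and refrigeration may leave the loops mobile. This explanation has limited experimental backing, so check that the signals fade again on returning to pH 7.3.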